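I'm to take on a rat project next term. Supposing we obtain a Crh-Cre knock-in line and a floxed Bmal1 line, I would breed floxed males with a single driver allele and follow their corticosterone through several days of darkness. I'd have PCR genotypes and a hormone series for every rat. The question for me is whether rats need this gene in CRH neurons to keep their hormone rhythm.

A normal rhythm would tell me little unless the protein were really gone. In male floxed mice, one Crh-IRES-Cre copy leaves BMAL1 in paraventricular CRH neurons, and two remove it and blunt the corticosterone rhythm in darkness. Even in mice, results differ between labs. None of this is established for rats, so I need my own sections before choosing a cross.

My PCR must detect both the wild-type and knock-in alleles so that I can count copies. I'll co-stain CRH and BMAL1 in floxed rats with zero, one and two, perfusing at the same circadian time because BMAL1 cycles. Then I'll compare the fractions of CRH neurons that retain it, checking that nearby cells and the suprachiasmatic nucleus stay positive. A glowing reporter can't substitute for that count.

For the hormone, I'll find each rat's daily amplitude and peak time.

If heterozygotes delete well, I'll use them. If only homozygotes do, I'll run them beside homozygous Cre-only rats to catch knock-in side effects. Should those controls be abnormal, or neither dose delete, I'll find another way to remove the gene.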